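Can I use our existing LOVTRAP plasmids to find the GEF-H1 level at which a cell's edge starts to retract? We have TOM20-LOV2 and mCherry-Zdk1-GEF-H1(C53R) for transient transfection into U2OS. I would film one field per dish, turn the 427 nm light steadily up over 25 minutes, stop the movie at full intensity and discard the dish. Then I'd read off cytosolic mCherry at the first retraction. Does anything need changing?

Your plasmids suit this job. The time to reconsider them is when an experiment needs GEF-H1 to go back onto mitochondria, for example to see whether the edge spreads again in darkness. That return is unreliable in U2OS cells, so such work calls for starting with the redesigned moxBFP anchor and confirming recapture cell by cell.

Your movie ends at the top of the ramp, and each dish is used once. Nothing you measure depends on cargo going back, and the plain anchor is a good choice for gradual release in one direction. Adding a dark period and rejecting cells that don't recover would only throw away valid measurements.

Take a baseline before any blue light, then follow mCherry by epifluorescence in a patch of cytoplasm away from the nucleus and mitochondrial clusters. Subtract background, confirm that the signal climbs with the light, and use the same definition of retraction for every cell. Go ahead with the constructs you have, and read the threshold as you proposed.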